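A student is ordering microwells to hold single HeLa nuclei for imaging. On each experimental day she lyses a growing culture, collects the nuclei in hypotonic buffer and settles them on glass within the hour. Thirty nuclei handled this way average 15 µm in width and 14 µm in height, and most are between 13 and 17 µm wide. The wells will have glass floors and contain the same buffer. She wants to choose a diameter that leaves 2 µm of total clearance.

**1. When can measured dimensions mislead someone designing wells for nuclei?**

They can mislead when the nuclei are measured fresh but loaded after storage at −80 °C in 70% glycerol. Such nuclei can remain about a quarter narrower and a third shorter, even after dilution into their original buffer. Wells drawn for fresh nuclei would then be too roomy.

**2. Do this student's measurements need adjusting for that reason?

No, they do not. She isolates nuclei on the day and uses them within the hour, so they never enter storage. The nuclei she measured had the same handling, buffer and surface as those she will load. Scaling her figures down would produce wells too narrow for much of her sample.

**3. What diameter should she order?**

She should add her clearance directly to the upper end of the usual width range, giving 17 + 2 = 19 µm. That admits most of her nuclei, while two 13 µm nuclei could not lie side by side on the floor without deforming.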